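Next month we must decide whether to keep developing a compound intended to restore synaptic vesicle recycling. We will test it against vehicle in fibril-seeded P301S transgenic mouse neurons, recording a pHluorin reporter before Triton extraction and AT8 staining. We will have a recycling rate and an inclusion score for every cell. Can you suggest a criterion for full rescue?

The natural first choice is that inclusion-bearing cells catch up with their neighbours. But both could be abnormal, and Triton conceals diffuse and punctate AT8 in those neighbours, although its effect on function is uncertain.

Add unseeded P301S wells, with and without compound. Outcomes differ across labs, so first compare extracted and unextracted staining. Sort cells by unextracted AT8 only if seeding clearly raises it in neighbours, and otherwise keep your inclusion score. Define full rescue as recovery to the rate in unseeded, vehicle-treated neurons.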